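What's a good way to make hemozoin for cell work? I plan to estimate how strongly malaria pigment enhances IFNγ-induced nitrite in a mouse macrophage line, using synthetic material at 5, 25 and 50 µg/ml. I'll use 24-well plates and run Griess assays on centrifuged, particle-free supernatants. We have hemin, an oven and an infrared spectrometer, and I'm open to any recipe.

Best answer: People often fret about dark crystals upsetting the absorbance reading, but you're spinning those out.

Think instead about what micrograms measure when the stimulus doesn't dissolve. Cells encounter the outsides of particles, and the finer the particles, the more outside you have weighed out.

Your recipe will therefore help decide your answer. Dump acid into unstirred hemin and you'll probably get clumped nanocrystals, giving around a threefold boost at your top dose. Parasite-sized crystals give around twofold. Surface area is the likely explanation, though unproven.

To avoid that inflation, control the size. Stir 500 mg hemin in 100 ml degassed 0.1 M NaOH for 30 minutes, then drip in propionic acid over 20 minutes, still stirring, to pH 4. Hold unstirred at 70°C for 18 hours, wash and dry. Infrared can't reveal size, so borrow a scanning electron microscope and require uniform 0.8–1.0 µm crystals. Real pigment can be more active than acid-precipitated material, so test it alongside at equal heme before calling your estimate high or low.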